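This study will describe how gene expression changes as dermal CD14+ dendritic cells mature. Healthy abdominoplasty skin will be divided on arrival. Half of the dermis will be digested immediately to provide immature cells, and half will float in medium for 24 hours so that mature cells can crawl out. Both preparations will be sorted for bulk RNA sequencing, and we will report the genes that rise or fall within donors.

The primary comparison will use CD14+CD1c+ cells from both preparations. Non-autofluorescent CD14+ cells in a digest include CD1c+ dendritic cells, which migrate, and CD1c− macrophages, which stay behind. These differ in hundreds of genes, so sorting on CD14 alone would report subset differences as maturation. If macrophages supply a fraction f of the digest's RNA, an unchanged dendritic-specific gene appears to rise about 1/(1−f)-fold.

**Sorting**

1. We will digest with a type IV collagenase tested for marker preservation and pilot the yield, since double-positive cells are scarce.
2. We will gate live, single, CD45+HLA-DR+CD3−CD19− cells, then remove autofluorescent macrophages and XCR1+ cDC1.
3. We will collect CD14+CD1c+ cells, leaving out CD14−CD1c+ cDC2. Each preparation will have its own fluorescence-minus-one controls, and dim positives will count because CD1c drops slightly in culture.
4. We will sequence the digest's CD14+CD1c− cells separately as a macrophage reference.

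**Verification**

Other laboratories' results are mixed, and evidence for macrophage retention and CD1c stability is thin. We will therefore digest the spent dermis to confirm that CD1c− cells remain there while being scarce in the medium. We will also culture each fresh subset for 24 hours to check that CD1c− cells do not gain CD1c.

Fresh target cells should be CLEC5A-high and surface DC-SIGN-negative, with less Siglec-1 than macrophages. CD80 and CD86 will confirm maturation, although surface CD83 may stay negative. Neither lectins nor maturation markers will define gates.

**Interpretation**

Expression will be compared with donor as a blocking factor. If falling genes match the macrophage reference, we will investigate contamination. Digestion may shrink the contrast by inducing maturation transcripts, and this design cannot separate maturation from other effects of culture. Conclusions will apply only to healthy skin.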